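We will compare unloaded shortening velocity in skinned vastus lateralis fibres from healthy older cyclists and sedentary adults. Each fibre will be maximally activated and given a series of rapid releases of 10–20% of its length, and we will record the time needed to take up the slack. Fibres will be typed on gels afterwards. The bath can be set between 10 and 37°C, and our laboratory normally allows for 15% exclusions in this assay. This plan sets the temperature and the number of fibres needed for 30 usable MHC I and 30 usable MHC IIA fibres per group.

We will test at the conventional 15°C and keep our normal exclusion allowance.

Cooling for the sake of fast fibres can be an unnecessary precaution. When fibre ends are glutaraldehyde-fixed, the first activation is at 15°C and length changes are around 0.05%, both types tolerate about three minutes of activation at 37°C with few losses. Our releases, however, are hundreds of times larger. Survival under tiny oscillations cannot be assumed for slack tests, and the usual temperature serves our comparison between groups.

The work will proceed as follows.

1. We will mount each fibre in relaxing solution, set the same sarcomere length throughout, and measure fibre length and cross-section.
2. We will activate at 15°C, wait for plateau tension, apply a release and record the time until force reappears. We will repeat this across the release sizes, relaxing and re-extending the fibre between them.
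3. We will regress release distance on slack time. The slope divided by fibre length gives velocity in fibre lengths per second.
4. We will apply our existing criteria for tension loss, sarcomere disorder and poor fits, and then type all fibres, including rejected ones.
5. We will compare groups within each fibre type using a mixed model with participant as a random effect. Hybrids will be reported separately.

The number to test is the target divided by both the retained fraction and the scarcer type's share. Provisionally taking that share as 35%, we need 30/(0.85 × 0.35), or 101 fibres per group, spread evenly across participants. Cyclists may have fewer fast fibres, so we will update each group's shares from the first gels.

We will report exclusions by group and type, and state that the velocities apply to 15°C.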